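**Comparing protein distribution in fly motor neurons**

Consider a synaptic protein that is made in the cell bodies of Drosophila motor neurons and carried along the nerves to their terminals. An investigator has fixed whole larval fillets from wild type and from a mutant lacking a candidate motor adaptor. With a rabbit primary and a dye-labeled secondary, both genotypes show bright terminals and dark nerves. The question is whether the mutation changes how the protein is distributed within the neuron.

Restain with tyramide amplification before comparing the nerves. A stain that leaves wild-type axons blank cannot reveal a loss there, and weakened transport may still fill the terminals.

After the primary, wash, postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock. Apply biotinylated anti-rabbit (1:250) overnight at 4°C and wash. Premix avidin and biotinylated peroxidase, each 1:100 in azide-free block, for 20 minutes, then apply for 25 minutes. Wash, develop in fluorescent tyramide (1:50 in prewarmed amplification buffer) for 20 minutes, and stop with cold Tris-buffered saline containing 0.1% Tween-20.

Adjust antibody dilution and development time until wild-type axons clearly exceed background without the reaction plateauing, then treat both genotypes identically. Because background rises too, include target-deficient larvae and fillets given no primary. Score terminals separately in a parallel dye-labeled set.

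The amplified signal is nonlinear and blurs fine puncta, so it supports statements of more or less, but neither fold changes nor vesicle counts. Evidence for the approach is narrow, so compare both stains for each new protein.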